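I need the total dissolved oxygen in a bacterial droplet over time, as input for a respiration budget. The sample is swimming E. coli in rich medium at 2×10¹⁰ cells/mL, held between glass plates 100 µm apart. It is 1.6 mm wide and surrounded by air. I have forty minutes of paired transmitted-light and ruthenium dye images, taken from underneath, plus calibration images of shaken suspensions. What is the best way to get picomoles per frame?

Most people would convert every pixel to concentration, multiply by its volume and add everything up. Here that can count oxygen that does not exist. Once the interior is depleted, its bacteria lose motility and fall onto the bottom plate. The deposit dims the fluorescence, which your calibration interprets as more oxygen.

The actual error is unquantified. For scale, if a dye is 7.5 times brighter without oxygen than in air, losing half the light turns zero into about 15% saturation. Spread over a large centre, that could seriously inflate your total. Shaken standards lack the deposit, and transmission averages over depth, so neither gives a dependable correction.

Start by estimating penetration as L = √(D·c_sat/(k·n)), using oxygen's diffusivity and saturation concentration, uptake per cell and cell density. Rich-medium uptake of about 3×10⁵ molecules per cell per second gives roughly 220 µm, so around half your droplet's area could be anoxic.

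Next comes the essential step. Trace the dense core in each transmitted-light frame and assign it zero oxygen. One fixed mask would distort your time course as the core grows or erodes. Verify under high magnification that its cells have stopped swimming. Frames with no core can be converted in full.

Outside the mask, average background-corrected intensity in rings measured from the edge, flagging the dense outer band as another possible scatterer. Divide by the air-saturated intensity to obtain F. With F₀ as the same ratio for the anoxic standard, use c = c_sat(F₀/F − 1)/(F₀ − 1), or an empirical curve if your standards require one. Leave the edge free to fall below saturation.

Finally, sum concentration × ring area × 0.1 mm over the shell. Micromolar multiplied by cubic millimetres gives picomoles.

The shell should start out about L wide and reach nearly zero at its inner boundary. State in your budget that the core's contribution was inferred.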